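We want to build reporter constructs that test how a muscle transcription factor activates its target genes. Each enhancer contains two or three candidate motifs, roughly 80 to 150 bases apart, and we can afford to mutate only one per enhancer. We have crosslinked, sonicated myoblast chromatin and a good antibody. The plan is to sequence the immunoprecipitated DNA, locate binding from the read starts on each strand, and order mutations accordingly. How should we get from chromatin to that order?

A fragment recovered through a crosslink at x has ends L < x < R. Forward reads start at L and reverse reads at R, so symmetric shearing gives x ≈ (forward mode + reverse mode)/2.

This requires preserving those ends. On-bead Tn5 tagmentation creates new ones, placing both strands on both sides of x, and can favor long fragments. You could mutate the wrong motif.

Therefore shear short, elute, reverse crosslinks, purify, end-repair, A-tail and ligate adapters. Apply the formula, and choose a motif only where candidates lie farther apart than the error at isolated sites.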